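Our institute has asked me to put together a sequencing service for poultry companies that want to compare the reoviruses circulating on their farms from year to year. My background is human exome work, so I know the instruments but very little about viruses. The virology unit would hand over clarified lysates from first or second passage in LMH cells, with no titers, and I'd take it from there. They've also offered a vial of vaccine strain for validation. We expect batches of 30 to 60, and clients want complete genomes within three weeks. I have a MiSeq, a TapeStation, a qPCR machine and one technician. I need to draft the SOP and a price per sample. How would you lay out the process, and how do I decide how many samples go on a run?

I would build the process around host rRNA depletion, starting at 24 to 32 samples per run. Chicken RNA survives virion cleanup and can leave field isolates at only a few percent viral reads. Avian reovirus has about 23.5 kb of double-stranded RNA in ten segments, and varies too much for dependable amplicon panels.

1. Request 1 mL of lysate, reserve half, and agree on containment with virology, usually BSL-2.
2. Filter at 0.45 µm and treat twice with Capto Core 700 resin, keeping the unbound fraction. Adding Benzonase gains little once you deplete.
3. Extract without carrier RNA, including a blank per batch.
4. Run reovirus RT-qPCR in place of a titer, returning weak samples for another passage.
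5. Hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and bead-clean.
6. Denature at 95°C for five minutes and snap-chill before reverse transcription, or the dsRNA will barely copy. Denature for qPCR too.
7. Make cDNA, amplify by reovirus-targeted single-primer amplification (R-SPA) and tagment with unique dual indexes. Check on the TapeStation, quantify by qPCR and sequence 2 x 150.
8. Remove chicken reads, assemble de novo, remap and check each segment's coverage. Report sigma C genotype, all ten segment comparisons and any mixed infections, which are common.

Viral read share determines run size. A 200x mean needs about 20,000 viral pairs, so a v2 run yielding 12 million usable pairs holds 60 samples at 10% viral, or 30 at 5%. Depleted isolates often exceed 50%, but vary widely, so budget on 10%. Without depletion, assume 1 to 2%, or 6 to 12 samples. Pilot the vaccine in replicate for accuracy only, since a culture-adapted strain can sequence well with a prep that fails field isolates. Pilot a dozen field lysates for realistic yield, then plan around the weaker ones. If host reads still dominate, try LiCl precipitation of single-stranded RNA.

Promise complete coding sequences at 20x or better, because segment ends often drop out, and charge separately for termini. Allow a week for preparation, one for sequencing and analysis, and one for repeats.

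For pricing, add preparation, run share, labor and 15% for repeats, then overhead. As a rough budget, expect $120 to $200 in consumables including depletion, and charge $275 to $425 per sample, subject to local quotes. Set a minimum batch fee, since a half-empty run costs the same.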